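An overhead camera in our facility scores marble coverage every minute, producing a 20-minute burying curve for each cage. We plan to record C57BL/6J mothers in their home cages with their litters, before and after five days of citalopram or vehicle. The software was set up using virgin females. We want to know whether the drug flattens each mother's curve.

Most people would subtract each mother's baseline and trust frequent imaging to reveal small changes. But her decrease equals baseline minus treated burying, so it cannot exceed baseline. With pups present, that is about one marble in 20, whatever the camera or cage.

Raise the baseline by moving pups to a warm, distant room 30 minutes before both recordings. Repeated low-dose citalopram can then bring burying back near zero, even at a dose that leaves virgins unchanged. The evidence is slim, so confirm baseline and dose in separated dams.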